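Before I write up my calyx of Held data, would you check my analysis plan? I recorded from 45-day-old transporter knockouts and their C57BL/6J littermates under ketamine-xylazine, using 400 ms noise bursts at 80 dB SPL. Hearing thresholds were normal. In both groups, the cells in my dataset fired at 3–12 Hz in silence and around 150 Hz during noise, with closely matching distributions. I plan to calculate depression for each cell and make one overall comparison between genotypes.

A synapse's pre-sound strength in vivo reflects how much it has been firing on its own. Fast spontaneous activity probably depresses it in advance, leaving little for sound to reveal. That becomes a problem in 129S2 × C57BL/6J hybrids, in datasets that mix quiet cells with many above 20 Hz, and when one genotype fires faster than the other.

Your cells all lie at 3–12 Hz, and the groups match in both silence and noise. There are no fast cells to dilute the result, so go ahead with your single comparison.

For each cell, measure the maximum rate of rise of the extracellular EPSPs, average it across the burst's last 50 ms, and divide by the pre-sound mean. Wild types should come out somewhere around 0.6. Compare genotypes using all the cells, with mouse as a random effect, and report the difference with its confidence interval. Include the firing rates in the paper so readers know which cells the conclusion covers.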